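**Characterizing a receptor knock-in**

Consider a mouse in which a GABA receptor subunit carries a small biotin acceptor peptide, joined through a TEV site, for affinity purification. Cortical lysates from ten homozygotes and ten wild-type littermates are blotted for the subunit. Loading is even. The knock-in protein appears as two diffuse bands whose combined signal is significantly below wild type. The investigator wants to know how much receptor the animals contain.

Band intensities can be compared as amounts only if both forms of the protein are detected equally well. A tag of a few kilodaltons can break this assumption, making a normal amount appear deficient. Even loading, a distant epitope and a larger measuring box do not establish equal detection, and a significance test cannot separate bias from biology. The remedy is to remove the tag before measuring.

1. Select an antibody that recognizes the part of the subunit remaining after cleavage.
2. Prepare fresh lysates, avoiding heat, SDS and cysteine-alkylating inhibitors, all of which inactivate TEV.
3. Divide every lysate of both genotypes into a protease aliquot and a mock aliquot, and incubate them alike.
4. Establish complete digestion in a pilot. Begin with a 1:50 mass ratio of TEV to protein, at pH 8 with 1 mM DTT, for one hour at 30°C. Add enzyme or time until the subunit has no tag signal and runs as one band near wild type.
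5. Denature the samples and run the four conditions together. Integrate the entire band region, smear included, and normalize to loading.
6. Calculate R = mean knock-in signal / mean wild-type signal separately for mock and cleaved aliquots, each with a confidence interval across animals.
7. Verify that TEV does not change the wild-type signal, and confirm the conclusion independently, for instance by staining sections with an antibody against the native subunit.

The cleaved R is the estimate of abundance. A rise to about one identifies the deficit as a detection artifact. A value that remains low after complete digestion probably reflects a true reduction, which some tags do cause. Before this test, report only a lower blot signal.

Evidence for the artifact is narrow and its mechanism is unresolved. No general correction factor exists, so each tagged protein needs its own comparison.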